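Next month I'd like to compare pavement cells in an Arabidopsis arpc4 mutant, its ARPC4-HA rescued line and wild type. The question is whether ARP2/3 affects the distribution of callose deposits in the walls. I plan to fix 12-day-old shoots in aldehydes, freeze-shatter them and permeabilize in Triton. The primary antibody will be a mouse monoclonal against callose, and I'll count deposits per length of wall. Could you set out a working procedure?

Your usual fixation suits this experiment. Detergent becomes a problem in these cells when you are staining tagged ARP2/3 itself, which you should expect to wash out unless it is pre-fixed with the crosslinker MBS. Your antibody recognizes callose, an insoluble wall polysaccharide. Whatever ARP2/3 did to its distribution happened while the plant was alive, so losing the complex after fixation cannot change your counts.

1. Grow the three genotypes together and harvest them at the same time of day. Handle the shoots gently and put them straight into fixative, because wounding induces callose.
2. Fix for one hour at room temperature in 2% fresh formaldehyde and 0.5% glutaraldehyde, in your usual PIPES buffer with 0.05% Triton.
3. Rinse in that buffer without aldehydes, twice for 10 minutes.
4. Blot leaves of matching age, sandwich them between slides, freeze them in liquid nitrogen and crack them between chilled blocks.
5. Rock the fragments for an hour in PBS, pH 7.4, with 0.1% Triton.
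6. Quench with two five-minute rinses in PBS containing 50 mM glycine and 0.05% Triton, then block for an hour in PBS with 1% BSA.
7. Add anti-callose in blocking solution at the supplier's recommended dilution, and leave it overnight at 4°C.
8. Rinse three times for 10 minutes. Add fluorescent anti-mouse secondary antibody and leave it overnight at 4°C in the dark.
9. Rinse three more times, finishing in PBS, then mount and collect confocal stacks with the same settings throughout. Take transmitted-light images for tracing the walls.

Code the images so that the scorer doesn't know the genotype. In cracked pavement cells, count deposits using a single threshold and divide by the traced wall length. Average the cells from each plant, and compare the three genotypes with plants as your replicates.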